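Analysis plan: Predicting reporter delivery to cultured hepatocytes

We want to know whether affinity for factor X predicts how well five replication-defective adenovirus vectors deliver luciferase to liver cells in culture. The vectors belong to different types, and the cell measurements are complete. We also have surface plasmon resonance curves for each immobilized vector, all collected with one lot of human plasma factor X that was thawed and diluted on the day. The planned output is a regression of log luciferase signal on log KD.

First, inactivate any factor Xa in the factor X with the covalent inhibitor GGACK (125 µM, 30 minutes on ice), then dialyze into calcium-containing assay buffer. Remeasure all five vectors on fresh surfaces and use those affinities in the regression.

Plasma preparations can contain enough Xa to disturb binding measurements for only some adenovirus types. Using one lot could therefore shift individual points, creating or hiding a trend. This concern rests on practical observation, and the error's size and direction are unknown. We will assess it by running mock-treated protein on separate fresh surfaces.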